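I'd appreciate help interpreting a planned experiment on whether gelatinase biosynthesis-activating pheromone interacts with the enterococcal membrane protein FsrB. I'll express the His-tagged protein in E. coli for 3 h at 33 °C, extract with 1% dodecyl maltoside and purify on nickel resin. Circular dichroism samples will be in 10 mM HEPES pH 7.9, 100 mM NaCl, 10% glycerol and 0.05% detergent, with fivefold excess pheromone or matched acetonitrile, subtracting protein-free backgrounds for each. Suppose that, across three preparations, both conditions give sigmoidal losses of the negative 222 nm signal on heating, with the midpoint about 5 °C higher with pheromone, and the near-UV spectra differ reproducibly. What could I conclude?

A membrane protein made in E. coli and moved into detergent could be misfolded, so the first question is whether there is any structure for the pheromone to affect. To undermine the experiment, most of the protein contributing to the signal would have to be unfolded. Your supposed data argue against that: a negative 222 nm signal lost sigmoidally on heating indicates helical structure undergoing a cooperative transition. Dodecyl maltoside is mild, and 0.05% is roughly five times its critical micelle concentration. An unfolded minority would mainly reduce the amplitude, without readily producing a reproducible midpoint shift.

The pheromone also has aromatic residues and could contribute its own spectrum or partition into micelles. Your protein-free backgrounds account for free and micelle-associated peptide, while matched acetonitrile accounts for the solvent. Any remaining near-UV difference could come from the peptide's tryptophan changing environment on binding as well as from FsrB's own aromatics, but either indicates interaction. Stabilisation through a general change in the micelles is less likely, since at typical micromolar protein concentrations the roughly 1 mM detergent considerably outnumbers the peptide. HEPES and chloride obscure the shortest wavelengths, but should leave 222 nm usable in a short-path cell.

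You could reasonably conclude that the pheromone interacts with purified, structured FsrB in detergent, raising its apparent melting temperature by about 5 °C and changing the environment of aromatic residues in the complex. Direct binding is the likeliest explanation for both observations. Call the midpoint apparent because membrane proteins usually unfold irreversibly. The data would not give an affinity, stoichiometry or binding site, and claims about sequence specificity or function in the enterococcal membrane would need further experiments.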